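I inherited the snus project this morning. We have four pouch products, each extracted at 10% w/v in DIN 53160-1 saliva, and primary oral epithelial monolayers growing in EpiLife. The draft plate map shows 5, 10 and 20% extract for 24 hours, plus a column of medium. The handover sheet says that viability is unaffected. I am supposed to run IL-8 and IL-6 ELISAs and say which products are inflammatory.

That map increases saliva along with tobacco. These salts alone can produce a rising IL-8 curve, up to around 15-fold, in fully viable cells, so all four products could look inflammatory regardless of their contents.

My first plate will contain only medium and blank saliva at 1, 2.5, 5, 10 and 20%. I'll assay both cytokines neat, 1:5 and 1:25, then take the highest percentage whose blank-to-medium ratios fit limits fixed beforehand from control scatter. Even 5% may fail.

If everything fails, I'll extract in medium or pilot full-thickness tissue, where saliva seems not to raise IL-8 consistently. Simply switching to complete saliva could still raise monolayer IL-8 while depressing IL-6. Adjusting calcium would be guesswork because the cause is unknown. If I load more pouches to compensate for dilution, I must measure nicotine, since recovery can drop.

Then I'll equalize saliva across doses, divide by the matched blank, and report concentrations and vehicle effects too. The expected sizes are uncertain, so I want more donors and an inflammatory positive control in the final vehicle.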